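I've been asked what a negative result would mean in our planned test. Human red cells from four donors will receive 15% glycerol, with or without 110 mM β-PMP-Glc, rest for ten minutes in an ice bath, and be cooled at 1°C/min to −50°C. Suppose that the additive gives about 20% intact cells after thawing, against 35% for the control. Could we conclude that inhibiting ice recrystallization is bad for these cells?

That conclusion would rest on one way of introducing the compound, with all the contact happening near zero. A molecule chosen for its action on ice can still have dealings with the cell, and those may depend strongly on temperature. Survival adds all these effects together, so a poor score can't be assigned to the property we chose it for.

Here the ten minutes sound adequate, but they are spent on ice. The glycerol control is indifferent to that, whereas the glucoside arm is not. At 110 mM it comes out 10–20 percentage points below control after cold incubation or none, and about as far above after 5–10 minutes at room temperature. I couldn't have deduced that change of sign, and its cause hasn't been established. Slow entry in the cold is only one proposal. Still, the supposed result is just what our handling should produce, and agreement among four donors would merely make the wrong interpretation more convincing.

All I could write is that this dose harms recovery after incubation on ice. To say more, I need a second pair of arms held for 10 minutes at room temperature, with starts staggered to equalize exposure. Ideally I'd cover 0, 5, 10 and 30 minutes at both temperatures, with matched controls. Retreating to 55 mM wouldn't settle anything, because half the dose can itself turn the benefit into a loss. I'll ask for the warm arms at 110 mM before we freeze anything.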